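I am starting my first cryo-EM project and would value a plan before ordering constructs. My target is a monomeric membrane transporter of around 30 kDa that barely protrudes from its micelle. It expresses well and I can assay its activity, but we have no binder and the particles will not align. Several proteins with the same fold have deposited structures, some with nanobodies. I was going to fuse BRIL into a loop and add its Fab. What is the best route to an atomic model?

Look through those nanobody structures before ordering a fusion. BRIL junctions can bend even when predicted to be continuous helices, and aligning on a moving marker washes out the target.

You want a relative whose nanobody binds mainly one short loop. Your corresponding loop should be similar in length, poorly conserved and tolerant of mutation. Overlay the structures and move the entire epitope segment into your protein, joining where the backbones match. Keep the helical register and use no linkers. Also copy neighboring residues that brace the loop or meet the nanobody.

Next, enlarge the nanobody with NabFab, a universal anti-nanobody Fab, by copying the Fab-contacting framework positions from TC-Nb4 while sparing antigen contacts. Add the anti-Fab nanobody that stiffens the elbow, and verify that all four components coelute.

This has been shown for just one carrier-fold target, so test expression and activity against wild type and judge pilot maps by your transporter's helices. Treat the borrowed loop as non-native. Return to BRIL if no suitable donor exists, the epitope spans several loops, or your loop matters for function.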